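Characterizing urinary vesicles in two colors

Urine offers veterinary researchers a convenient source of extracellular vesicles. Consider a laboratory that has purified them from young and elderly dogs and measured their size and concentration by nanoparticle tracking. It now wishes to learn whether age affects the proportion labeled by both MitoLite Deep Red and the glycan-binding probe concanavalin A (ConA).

Most workers would add both probes at once, trusting their distinct targets. Doing so can hide nearly all MitoLite-positive particles, and hence the double positives. Instead, incubate with MitoLite alone in darkness at room temperature for perhaps an hour, then add fluorescent ConA, without washing, for another hour. Because the evidence is limited and the timing provisional, verify both channels against matched single stains, using fluorescent concentration divided by scatter concentration. If dual labeling lowers either fraction beyond replicate variation, add ConA later or use less of it.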